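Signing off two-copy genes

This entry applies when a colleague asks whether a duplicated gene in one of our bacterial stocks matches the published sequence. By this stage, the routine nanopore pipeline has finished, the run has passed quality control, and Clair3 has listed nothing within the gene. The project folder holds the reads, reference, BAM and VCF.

1. Map repeats by reference self-alignment (`nucmer --maxmatch --nosimplify`, then `show-coords -rTH -I 60`), deleting self-hits and merging intervals. This shows which regions could exchange reads.

2. Flag repeats with above-background variation per 100 bp, including uncalled differences. Long repeats with crowded variants can attract the wrong reads, hiding real SNPs from Clair3.

3. Always inspect allele fractions in all copies. Exchange can preserve depth, but it leaves mixtures exceeding single-copy noise.

4. Repeat the calling in Medaka with the matching basecaller model, because most other callers share Clair3's weakness. Medaka's benefit is only lightly documented, so confirm its calls in step 5.

5. Above all, rebuild each copy from reads anchored well into unique flanks, ideally both, or from a spanning de novo assembly. Flanks establish where a read belongs. Count those reads, check that mixtures clear, and compare each consensus with the reference. Lingering mixtures may mean extra copies or a mixed stock.

6. Sign off identity only on copy-specific evidence. Otherwise record "no calls, sequence unresolved", so that nobody mistakes silence for a match.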